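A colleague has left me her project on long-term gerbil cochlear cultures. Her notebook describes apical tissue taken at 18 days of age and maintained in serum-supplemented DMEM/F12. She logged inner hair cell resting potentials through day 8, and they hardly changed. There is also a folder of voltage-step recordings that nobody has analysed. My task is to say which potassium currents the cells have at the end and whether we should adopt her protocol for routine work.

The steady voltages tempt me to approve it, but the immature inward rectifier I_K1 can take over from KCNQ4 with little shift in resting potential. Lasting eight days is normal for these cells and does not demonstrate maturity.

Her medium has millimolar calcium, so most transducer channels would have been shut at rest, removing the depolarisation that maintains the mature state. I predict no fast BK after roughly day 5, a large remaining delayed rectifier, and about 100 pA of I_K1 on day 8. Those figures are thinly supported, so I will test them against her earliest files and fresh tissue.

For BK, I need the current 0.7–1 ms into steps from −84 mV to near −25 mV. For I_K1, I need inward current that activates on hyperpolarisation from −64 mV. I must use raw traces, since leak fitted at very negative voltages would hide it.

If the prediction holds, I will recommend about 2.2 mM HEDTA, adjusted to give 40 µM free calcium. That endolymph-like level boosts resting transducer current and should save more BK.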